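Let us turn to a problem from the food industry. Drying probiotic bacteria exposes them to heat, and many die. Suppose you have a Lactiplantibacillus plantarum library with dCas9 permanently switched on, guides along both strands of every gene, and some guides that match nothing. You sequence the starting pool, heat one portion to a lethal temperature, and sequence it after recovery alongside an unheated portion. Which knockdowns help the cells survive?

Ask first who was still in the flask when you heated it. A guide pairing with the coding strand shuts its gene down hard. If that gene encodes an essential ribosomal protein, the strain was outgrown long ago. Analyze only strong guides, and you learn nothing about it.

Now, its template-strand neighbor merely turns expression down a little. Most genes would not notice, but ribosomal genes do. You have a living partial loss-of-function mutant, and cells with reduced translation are often harder to kill.

So keep the strands apart. Take log2 of heated over unheated frequency. Average the strong guides if at least two have adequate counts, and for essential genes that lost them, average the weak guides and say so. Subtract the non-targeting mean, divide by the non-targeting standard deviation, and test against those controls with corrected Mann-Whitney tests. Then plot the weak guides by function, and watch for the ribosomal group moving upward.

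Will it happen with heat? That is our prediction, though direct support is limited to antibiotics in one species. Count surviving colonies from individual knockdowns, because slow growth alone can inflate that ratio.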